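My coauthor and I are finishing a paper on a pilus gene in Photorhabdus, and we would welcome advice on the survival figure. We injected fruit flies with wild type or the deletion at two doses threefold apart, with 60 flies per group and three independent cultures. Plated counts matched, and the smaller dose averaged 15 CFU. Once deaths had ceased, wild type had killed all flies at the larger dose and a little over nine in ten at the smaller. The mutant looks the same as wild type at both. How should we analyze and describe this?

You can treat this as an ordinary negative result. Matching curves are suspect when every dose tested is fully lethal, since a slightly impaired strain may then kill as well as its parent. Your smaller dose already leaves wild-type survivors, and at 15 CFU essentially no fly escapes inoculation by chance. You need no further dilution.

Run a log-rank test against concurrent wild type at each dose, and show both the timing of deaths and the final proportions alive. If the tests bear out your impression, state that the deletion had no detectable effect on killing of injected flies at either dose.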